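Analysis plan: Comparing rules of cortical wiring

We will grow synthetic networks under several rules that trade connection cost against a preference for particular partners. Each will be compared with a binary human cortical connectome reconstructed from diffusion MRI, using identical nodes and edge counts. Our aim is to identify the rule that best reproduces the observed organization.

Long-range accuracy will be a separate outcome. The customary score, max(KS), takes the largest cumulative-distribution gap across degree, clustering, betweenness and edge length. With lengths preserved, it penalizes moving short edges most, whereas moving long edges displaces hubs more. A low value therefore chiefly supports local structure.

For every model, we will divide shared edges by empirical edges within bands split at 30 and 90 mm, and report degree rank correlation. Any model that scores well but misses long edges will be credited with matching distributions only.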